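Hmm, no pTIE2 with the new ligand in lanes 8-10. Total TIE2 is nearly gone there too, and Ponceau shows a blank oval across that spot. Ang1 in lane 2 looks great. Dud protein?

That looks like an air bubble during transfer, so you can't judge the ligand yet. A blank oval on Ponceau means protein never reached that patch of membrane, which explains losing both pTIE2 and total TIE2. Lane 2 shows that the cells and phospho antibody worked.

Rerun the leftover lysates, since reprobing won't recover protein that isn't there.

- Assemble the sandwich thoroughly wet and roll out bubbles after each layer, especially between gel and membrane.
- If you use PVDF, wet it completely in methanol first, as a dry patch leaves a similar hole.
- Load vehicle, Ang1 and the new ligand side by side, and check Ponceau before blocking.

If there is no lysate left, repeat the stimulation. Meanwhile, if the membrane is intact around 60 kDa, probing for pAKT could give you an early hint of activity.

Should the clean blot show normal total TIE2 but still no phosphorylation, try a fresh aliquot across a tenfold range either side of your dose, at 10 and 30 minutes. If that's flat too, stain confluent cells and compare the junctional ratio of phospho to total TIE2 with vehicle and Ang1 before calling it a dud, since blots may miss weak activation confined to junctions.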